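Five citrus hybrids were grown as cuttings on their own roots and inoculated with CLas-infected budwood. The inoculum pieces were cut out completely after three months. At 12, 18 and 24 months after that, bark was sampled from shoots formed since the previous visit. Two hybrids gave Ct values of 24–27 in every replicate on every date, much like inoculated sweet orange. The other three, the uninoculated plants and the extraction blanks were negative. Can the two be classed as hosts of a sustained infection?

Begin with a balance for the bacterial DNA in a plant:

DNA now = earlier DNA + import + multiplication − loss.

When a scion sits on an infected rootstock, or still carries an inoculum graft, import can continue. Since qPCR also counts dead cells, its stems may then read positive even though its leaves stay negative and its budwood transmits nothing. Such a plant has to be judged by leaves, regrowth and transmission.

Here the plants have their own roots, and the inoculum was removed a year before sampling began. Import is zero throughout the measurements, leaving:

DNA now = earlier DNA + multiplication − loss.

Without multiplication, leftover DNA could only decay or be diluted by growth. At ideal amplification efficiency, each tenfold dilution adds about 3.3 cycles, so Ct should climb in successive shoots. A strong, steady signal in new tissue requires replenishment within the plant. The ordinary reading therefore holds, and the steps follow.

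1. Check the controls. Positive sweet orange shows that the challenge worked, while negative blanks and uninoculated plants argue against contamination.
2. Apply the usual starting cutoffs, with Ct up to 34 positive, 34–36 suspect and above 36 negative. Values of 24–27 are clearly positive.
3. Check agreement among replicates. Every plant of both hybrids is positive, so neither call depends on a stray sample.
4. Compare dates using equal DNA inputs. The signal stays strong through a year of new growth, which a fixed residue would not do.
5. Class both hybrids as hosts of a sustained infection and remove them from the resistance candidates.

There is no need to wait for transmission grafts or forced regrowth before making this call. The data do not say how severely the hybrids would suffer in an orchard, but they do show that both support the bacterium.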